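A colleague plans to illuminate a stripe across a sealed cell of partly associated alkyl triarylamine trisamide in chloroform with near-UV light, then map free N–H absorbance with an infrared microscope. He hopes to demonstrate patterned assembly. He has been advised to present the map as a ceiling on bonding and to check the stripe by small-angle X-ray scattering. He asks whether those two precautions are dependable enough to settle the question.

The ceiling is secure, while the scattering is useful within a narrower range. Without either, he could present a picture of photo-oxidation as a picture of assembly. Light adds something like 20 percentage points to apparent bonding in these solutions, even with only about one detectable radical in twenty molecules. However the missing absorbance is divided between bonding and oxidation, bonding cannot exceed the total.

He should proceed as follows.

1. Fill two matched cells from one solution and keep one dark. This makes a better control than the stripe's surroundings, into which products can diffuse.

2. Map both promptly after exposure, at equal age and temperature, and collect UV-Vis-NIR spectra from the stripe and the control.

3. Map 1566 cm⁻¹ as well as free N–H. Its appearance where N–H is depleted, together with absorption near 820 nm, marks oxidation. The broad 3200 cm⁻¹ feature belongs to the products too, and should be distinguished from conventional stacks at 3290 and 1655 cm⁻¹. EPR counts on portions given a range of doses can strengthen the assignment if they track band growth.

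4. At every pixel, evaluate α = 1 − A/A₀. A is the integrated free N–H band, and A₀ is its fully dissociated, neutral counterpart for that concentration and cell thickness. Mark oxidised pixels as "no more than α". Removing a radical percentage would imply that the count measures oxidation's part of the loss, which he has no grounds to assume.

5. Compare scattering from the stripe and the dark sample. It stands a good chance of revealing large assemblies that survive until measurement. Small or fleeting aggregates could go unseen, so an unchanged curve would leave the question open.

The plan should go ahead with the figure captioned as maximum bonding, and with "patterned assembly" reserved for a stripe that shows additional structure.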